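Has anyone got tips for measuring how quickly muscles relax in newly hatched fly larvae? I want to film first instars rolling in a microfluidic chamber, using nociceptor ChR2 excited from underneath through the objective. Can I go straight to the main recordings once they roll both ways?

First mark about 20 rolls as contracting or relaxing on the visible side. Second instars lit from underneath in water-filled agarose wells roll both ways equally, yet show relaxation only about a fifth of the time. Whether hatchlings in chambers do likewise is an open question.

If your phases come out even, carry on. Otherwise, try top lighting, more rolls, and finally Goro neuron activation if the numbers become impractical. The lighting and Goro options are both gambles, so stay with collecting more unless a second count favors one.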